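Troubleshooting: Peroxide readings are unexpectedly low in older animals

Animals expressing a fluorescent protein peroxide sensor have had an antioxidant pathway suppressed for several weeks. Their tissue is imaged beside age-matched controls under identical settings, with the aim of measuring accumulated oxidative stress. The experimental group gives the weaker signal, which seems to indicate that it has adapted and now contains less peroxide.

The sensor may have stopped working. Long-lasting redox disturbance can abolish fluorescence that ageing alone merely weakens, so age matching offers no protection. Support for this is limited, so check directly. For each genotype and age, confirm that the signal exceeds sensorless background and rises with added peroxide. Restrict comparisons to ages at which every group qualifies. Give the number of dark samples per genotype and call them unmeasurable. At late ages, assess damage in fixed tissue by dividing 4-hydroxynonenal staining by a reference stain such as N-cadherin.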